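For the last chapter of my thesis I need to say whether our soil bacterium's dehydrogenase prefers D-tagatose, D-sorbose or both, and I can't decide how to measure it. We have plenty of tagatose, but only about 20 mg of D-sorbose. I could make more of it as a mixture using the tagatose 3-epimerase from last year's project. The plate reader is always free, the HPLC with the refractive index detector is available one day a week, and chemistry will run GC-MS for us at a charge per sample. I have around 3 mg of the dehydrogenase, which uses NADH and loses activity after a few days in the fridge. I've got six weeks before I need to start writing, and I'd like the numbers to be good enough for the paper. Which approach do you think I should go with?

I'd use the plate reader with the pure sugars, following NADH at 340 nm, and compare kcat/Km. Your 20 mg of sorbose is about 110 µmol, enough for a careful study. An eight point series doubling up to 50 mM, in triplicate 100 µL wells, takes only about 5.5 mg per run. Skip the epimerase mixture, since leftover tagatose would confound the rates, and any epimerase surviving filtration would keep interconverting the sugars, so both could fall even if only one is a substrate.

First, freeze the enzyme at −80 °C in single use aliquots with 10 to 20% glycerol, and check that one survives thawing. Work out pH and enzyme dilution on tagatose, using about 0.2 to 0.3 mM NADH, then run a small sorbose pilot to choose the range.

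Measure initial rates for both sugars on the same plate, on three separate days, with no-sugar and no-enzyme blanks. Include a fixed tagatose reference to track activity, and an NADH standard curve to convert absorbance. If sorbose won't saturate, the slope at low concentration still gives kcat/Km. Half-area plates will stretch your supply further.

Use an HPLC day to check the sorbose for tagatose, because a trace of a good substrate can mimic weak activity, and another to confirm polyol formation. Pay for GC-MS only if HPLC can't identify the products, and avoid borohydride derivatisation, which makes polyols from the remaining sugar. That should take about four weeks, leaving two for repeats.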